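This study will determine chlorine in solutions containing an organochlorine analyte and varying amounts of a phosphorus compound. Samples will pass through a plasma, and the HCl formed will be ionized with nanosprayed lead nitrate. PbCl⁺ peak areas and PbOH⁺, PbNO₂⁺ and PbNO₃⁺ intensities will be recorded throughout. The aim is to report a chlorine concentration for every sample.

**Response measurement.** Each matrix and clean solvent will be injected with and without 20 µmol/L added chlorine. Unspiked areas will be subtracted from spiked areas, and the matrix difference divided by the solvent difference.

**Rationale.** Glyphosate near 500 µmol/L phosphorus depletes reagent ions at the apex more than it reduces the PbCl⁺ area from chloramphenicol, so scaling overestimates chlorine by roughly 30%. The cause is unresolved, and other matrices may differ. Spiking measures the relevant response, although superior accuracy has not been demonstrated.

**Condition for any scaling.** We will first run 0, 10 and 20 µmol/L added chlorine in solvent and matrix, in triplicate, using flat-topped injections and reading all ions on the same plateau. A matrix-to-solvent slope ratio clearly above the fraction of reagent ions remaining rules scaling out, without identifying the reacting ion. Equal losses permit scaling of plateau readings in that matrix only. Areas will never be scaled by apex dips.

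**Reporting.** Reagent blanks will be subtracted. We will use external calibration where the spike ratio is within a preset tolerance of one, and standard addition elsewhere.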